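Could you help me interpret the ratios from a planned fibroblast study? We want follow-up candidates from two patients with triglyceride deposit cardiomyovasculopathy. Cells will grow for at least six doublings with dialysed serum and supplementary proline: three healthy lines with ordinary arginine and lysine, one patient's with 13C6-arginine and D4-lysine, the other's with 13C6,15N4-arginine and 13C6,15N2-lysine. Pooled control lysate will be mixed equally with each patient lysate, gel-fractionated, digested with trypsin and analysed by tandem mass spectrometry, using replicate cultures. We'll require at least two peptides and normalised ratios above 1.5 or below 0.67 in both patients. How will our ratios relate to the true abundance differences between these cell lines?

The straightforward reading is that each labelled-to-light ratio measures a protein's abundance in that patient's line relative to the control pool. Mixing before fractionation means both forms share subsequent losses, and normalisation corrects small mixing errors.

Since only patient cells carry isotopes, a labelling effect could appear in both patients and pass your filter. It would need to be large, though, and the likely effects are small. These amino acids behave almost identically to ordinary ones in cells, and all lines share the dialysed serum. Six doublings leave at most about 1.6% of the original light protein, even before turnover, which would lower a true ratio of 1 to roughly 0.97, a shift largely removed by normalisation. Supplementary proline suppresses the signal loss from arginine-to-proline conversion. D4-lysine peptides can elute slightly early, but integrating whole peaks handles that, and your second patient's label contains no deuterium. None of these approaches a 1.5-fold change. Routine contaminant filtering will deal with keratins and serum proteins, which appear only as light peptides.

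The straightforward reading therefore holds. Your ratios should track the real differences between these lines, typically within roughly 10–20% for well-measured proteins, with more scatter for those near the detection limit. Proteins that reproducibly pass your thresholds in both patients are sound follow-up candidates, and you do not need a label swap to select them.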